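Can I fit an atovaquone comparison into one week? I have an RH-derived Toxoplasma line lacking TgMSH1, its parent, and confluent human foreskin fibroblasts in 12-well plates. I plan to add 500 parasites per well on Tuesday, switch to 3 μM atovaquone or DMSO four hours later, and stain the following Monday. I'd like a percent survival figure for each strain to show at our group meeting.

On Monday, both strains' treated wells will be empty despite holding survivors. Are those parasites multiplying slowly, or dormant until the drug breaks down? I'd guess they are multiplying.

Leave the atovaquone on and check spare wells at high magnification for healthy vacuoles. Put the DMSO wells on a separate plate and fix them while countable. Survival is 100 × drug plaques / DMSO plaques, and by day 12 you can expect about two-thirds for the mutant against one-sixth for the parent. Fix all treated wells then, and present the comparison at a later meeting.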